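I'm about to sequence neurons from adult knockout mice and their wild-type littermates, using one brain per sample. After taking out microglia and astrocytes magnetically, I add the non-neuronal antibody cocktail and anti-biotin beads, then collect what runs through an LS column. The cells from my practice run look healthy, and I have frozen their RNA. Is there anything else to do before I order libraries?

Use that RNA to compare Cldn5 and Olig2 with Tubb3 by RT-qPCR. Healthy-looking cells may include endothelium or oligodendrocytes that distort your genotype comparison, even though the cocktail sometimes exceeds 90% purity. Abundant Cldn5 calls for about 10 µL of CD31 MicroBeads in your anti-biotin incubation. Abundant Olig2 makes an earlier anti-O4 depletion worth trying. Success varies from lab to lab, so repeat the markers afterward. Quantify the RNA too, because recovery varies enormously. With less than roughly 100 ng, order the same low-input libraries for both genotypes.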